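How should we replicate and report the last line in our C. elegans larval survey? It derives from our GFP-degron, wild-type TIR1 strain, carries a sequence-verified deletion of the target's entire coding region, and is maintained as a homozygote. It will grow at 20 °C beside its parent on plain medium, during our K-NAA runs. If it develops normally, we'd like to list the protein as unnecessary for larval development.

A negative in a depletion survey usually makes me ask whether the treatment really abolished the function. With degrons, one auxin can cause arrest where the other doesn't, for unknown reasons and despite GFP loss, so negatives need both IAA and K-NAA at 4 mM.

That problem requires a protein for the auxin to remove. This line has no coding sequence, and its homozygous mothers have no product to pass on, so the choice of auxin has no bearing on it.

Go ahead on plain medium. Run three independently synchronized batches of at least 100 animals, stage them daily through day four, and inspect adult gonads. If they match the parent, report that the protein isn't required for larval development under those conditions.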